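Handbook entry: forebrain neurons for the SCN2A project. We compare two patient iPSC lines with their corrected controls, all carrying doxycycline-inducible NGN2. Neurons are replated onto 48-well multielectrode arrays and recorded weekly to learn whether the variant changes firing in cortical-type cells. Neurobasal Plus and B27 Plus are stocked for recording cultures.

1. Pattern before doxycycline for four to six days, preferably six, with 500 nM LDN193189, 1 µM PD0325901 and 1 µM IWP2. NGN2 alone specifies forebrain poorly.
2. Wash, then induce with 2 µg/mL doxycycline for two days.
3. **Replate in standard Neurobasal with B27 without vitamin A for one week.** Immediate Plus medium pushes even patterned neurons toward posterior identity.
4. Then switch to Neurobasal Plus/B27 Plus, which now supports firing with little effect on identity.
5. Two weeks after replating, confirm FOXG1, TBR1 and low HOXA1, because posteriorized neurons also fire.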